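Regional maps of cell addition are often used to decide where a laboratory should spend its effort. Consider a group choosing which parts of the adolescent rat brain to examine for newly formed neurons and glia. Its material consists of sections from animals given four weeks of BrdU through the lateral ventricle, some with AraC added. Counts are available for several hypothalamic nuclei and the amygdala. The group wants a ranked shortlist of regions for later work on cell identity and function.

A ranking taken straight from these counts could discard the amygdala merely because the label never reached its progenitors. Both infused compounds act chiefly near the ventricles, so lateral regions can look inactive and insensitive to AraC regardless of their biology. This limit is known only qualitatively and must be checked region by region.

The map should be rebuilt with intraperitoneal BrdU, given daily across the period of interest. Doses of 50–200 mg/kg are conventional, and the lowest that yields dependable counts while preserving growth is preferred. The resulting counts are relative, since injections miss some divisions. Regions are ranked using control animals.

Suitability for functional work is a separate question. With systemic labeling in both groups, ventricular AraC is compared with vehicle in each candidate and in a periventricular reference. Knockdown equals 1 − (mean AraC count ÷ mean vehicle count). Loss at both sites qualifies the candidate, while loss at neither calls for checking dose and delivery. Loss at the reference alone means the candidate needs validated local infusion or should be replaced.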